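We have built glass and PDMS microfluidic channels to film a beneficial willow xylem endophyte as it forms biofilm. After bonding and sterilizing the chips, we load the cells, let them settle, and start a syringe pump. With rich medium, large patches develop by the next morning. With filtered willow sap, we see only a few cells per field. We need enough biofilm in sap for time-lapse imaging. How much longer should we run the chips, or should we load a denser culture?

Change the channel walls first. In sap, xylem bacteria may attach poorly without a cellulose-like surface, however many you load. Fill the channels with 20 mg/mL dopamine-conjugated carboxymethyl cellulose, adding 20 µL of 1 M NaOH per mL. Hold overnight at 37°C and flush three times. This may give severalfold more coverage. Keep the flow slow, since stagnant or fast-moving sap tends to yield less. Evidence across strains is lacking, so compare the area covered in coated and untreated channels at equal flow, and confirm separately that your cells grow in sap.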